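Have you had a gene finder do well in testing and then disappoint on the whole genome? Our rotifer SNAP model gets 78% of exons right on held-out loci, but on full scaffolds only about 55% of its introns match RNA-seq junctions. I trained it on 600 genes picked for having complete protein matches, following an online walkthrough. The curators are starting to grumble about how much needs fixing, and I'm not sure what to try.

That gap is common, and my best bet is a biased training set. Genes with complete protein matches tend to be conserved, well expressed and tidy, and your held-out loci share that bias. Testing on isolated loci also spares SNAP from repeats, long intergenic stretches and deciding where neighbouring genes end.

The next suspect is spurious prediction in transposons and other noncoding sequence. Part of the gap may also be measurement, since a correct intron in an unexpressed gene has no junction to match, although the curators' complaints suggest real errors too.

To separate these, first recalculate intron support using only predictions with good RNA-seq coverage, say tenfold or more, and no repeat overlap. If support jumps, look at what you excluded: repeat overlaps call for masking, while unexpressed genes may be fine. If it stays low, compare genes with and without protein matches, where a large difference points to training bias. Also score your held-out genes within the full scaffold run. A drop from 78% there implicates genomic context, often through fused or split genes.

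For bias, assemble transcripts with StringTie, find complete ORFs with TransDecoder, and retrain on 1,000 to 2,000 nonredundant genes spanning a range of lengths, exon counts and expression levels, without requiring a protein hit. For repeats, build a RepeatModeler library and mask before predicting, checking that the library hasn't swallowed real gene families. Judge the new model on a few whole scaffolds kept out of training.

When you retrain, check the flank length given to fathom, as walkthroughs usually use 1,000 bases. Flanks train the intergenic model, and long ones can cost SNAP exon accuracy. That may not hold in your rotifer, so train on the same genes with 250, 500 and 1,000 bases, and choose by exon accuracy within known genes on separate tuning scaffolds.

Even well trained, SNAP alone will leave plenty to fix. Since you have RNA-seq, I'd also run BRAKER3, or feed SNAP into MAKER with transcript and protein evidence, which helps with gene boundaries too. Meanwhile, give the curators a junction track and have them postpone poorly supported models, so they aren't repairing genes you're about to replace.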